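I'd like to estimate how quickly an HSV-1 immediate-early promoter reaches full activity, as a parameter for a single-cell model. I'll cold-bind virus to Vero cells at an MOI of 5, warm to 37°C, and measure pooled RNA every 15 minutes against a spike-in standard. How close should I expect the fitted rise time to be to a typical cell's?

Your fit treats a population launched together as one large individual. Yet if its members wait different lengths of time before responding, their average rises slowly even when each responds abruptly.

Warming launches your infections, but expression then starts across roughly three hours. Your estimate will absorb those waits and come out too long, giving the model a falsely sluggish promoter. Much of the scatter probably develops within the nucleus, since aligning even nuclear entry fails to align expression.

The most effective adjustment is to shift the cold-bound cells rapidly to 39°C and hold them there. Use an MOI near 20 too, because dose improves timing even after almost every cell is infected. Include heated mocks and verify the benefit for your gene, as support comes mainly from a heat-responsive reporter. If the model must describe 37°C or your present dose, keep those conditions, image individual nuclei every ten minutes, and put the onset distribution into the fit.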